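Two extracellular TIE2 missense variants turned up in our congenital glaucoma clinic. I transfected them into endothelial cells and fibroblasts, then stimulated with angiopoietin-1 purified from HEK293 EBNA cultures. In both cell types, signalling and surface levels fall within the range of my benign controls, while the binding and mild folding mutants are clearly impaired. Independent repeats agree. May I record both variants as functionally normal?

The usual move is to compare them with the controls and call them normal, and that is right here. False reassurance is a concern when the receptor is tested only in a production line, which may fold a defective protein unusually well. Your HEK293 EBNA cells supplied only the ligand, and the receptors passed in two non-production hosts.

Correct for transfection efficiency, calculate (variant − empty vector)/(wild type − empty vector) for each cell type, and present those values beside the control ranges. Record both as functionally normal in these assays.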